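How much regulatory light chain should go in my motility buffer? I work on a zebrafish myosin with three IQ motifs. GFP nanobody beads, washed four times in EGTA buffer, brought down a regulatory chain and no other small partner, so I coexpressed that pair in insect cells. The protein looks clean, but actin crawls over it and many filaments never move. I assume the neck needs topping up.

Try calmodulin first. Four washes select for the tightest binder, and calmodulin can vanish from EGTA beads even if it occupies two of your three sites during calcium-free movement. Surplus regulatory chain can actually slow gliding, probably by competing for those sites.

Repeat the capture in 1 mM calcium beside 1 mM EGTA, with IQ-deleted controls. Regardless of the outcome, titrate calmodulin (0–10 µM) and regulatory chain into calcium-free assays, individually and combined. If calmodulin restores movement and the mixture is slower, keep coexpressing the regulatory chain and supplement only with saturating calmodulin.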